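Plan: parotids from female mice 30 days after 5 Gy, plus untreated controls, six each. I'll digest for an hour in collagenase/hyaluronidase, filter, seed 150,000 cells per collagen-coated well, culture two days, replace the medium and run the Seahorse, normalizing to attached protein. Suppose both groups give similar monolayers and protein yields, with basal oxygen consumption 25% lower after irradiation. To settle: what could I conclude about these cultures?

Your instrument measures oxygen disappearing just above the monolayer, and you divide that by whatever protein stays attached. Dead cells could therefore lower the result if they contributed protein without respiring, which is worth considering after irradiation and an hour of digestion.

If living cells respired identically in both groups, though, about a quarter of the attached protein in irradiated wells would have to be dead material, over and above any in controls. Cells killed during isolation generally fail to attach, and those dying later mostly detach or leak their protein. Two days of culture and a medium change remove much of both. Heavy losses should leave you with patchier monolayers and less protein, or conspicuous dead clumps. With similar monolayers and yields, that much hidden dead material is unlikely, and a live/dead stain on a spare well would readily show it.

The other question is which living cells supply the signal. Thirty days after irradiation, the gland may yield a different mixture of acinar, ductal and stromal cells, and attachment selects among them. To explain the whole drop, you would need, for example, half the cell mass replaced by cells respiring at half the rate. Similar monolayers argue against such a large shift, although a smaller one could contribute. It would still be a real difference between the cultures.

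You can conclude that cultures established from irradiated parotids have about 25% lower basal oxygen consumption per unit of attached protein, most likely reflecting lower respiration in living cells. That finding applies to the cells that survived isolation and attached. It doesn't by itself distinguish mitochondrial damage from lower energy demand, or establish the same deficit in the intact gland.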